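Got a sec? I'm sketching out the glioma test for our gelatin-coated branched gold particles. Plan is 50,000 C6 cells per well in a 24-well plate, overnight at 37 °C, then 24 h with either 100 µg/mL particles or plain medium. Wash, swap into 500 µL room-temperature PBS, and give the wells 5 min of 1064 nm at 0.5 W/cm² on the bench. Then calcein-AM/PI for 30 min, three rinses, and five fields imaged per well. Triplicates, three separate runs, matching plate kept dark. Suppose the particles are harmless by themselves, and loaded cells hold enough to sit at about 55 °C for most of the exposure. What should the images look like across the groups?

Calcein/PI was designed for cultured mammalian cells and needs active esterases in the living, leaky membranes in the dead, and both to stay put for imaging. C6 monolayers fit that well. Several minutes at 55 °C is far beyond a lethal heat dose and damages membranes directly, so PI should enter during your 30-minute stain without waiting for apoptosis.

The main thing I'd weigh is losing dead cells during three rinses, especially after time in PBS. Some may lift, but rapidly heat-killed cells tend to coagulate in place, and nearly all would have to go to erase the red signal. Rinse gently with PBS containing calcium and magnesium, and glance at a well beforehand.

Water also absorbs at 1064 nm, but your roughly 2.6 mm layer takes up only a few percent of the beam. That gives roughly 5 °C of warming before heat losses, which is harmless from room temperature.

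Expect green, well-spread monolayers with only occasional red nuclei in the untreated, particles-only and laser-only groups. Particles plus laser should give mostly red nuclei with little calcein, probably with some rounding and bare patches. If the beam is narrower than the well, you should see a dead zone with green cells beyond it, so position your five fields consistently relative to the spot.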